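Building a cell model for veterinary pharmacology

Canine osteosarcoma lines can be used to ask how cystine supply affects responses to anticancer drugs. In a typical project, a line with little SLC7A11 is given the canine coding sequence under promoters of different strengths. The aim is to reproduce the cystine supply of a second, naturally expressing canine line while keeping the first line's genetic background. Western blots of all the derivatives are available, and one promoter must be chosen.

The usual first move is to pick the promoter that reproduces the natural line's band. This is likely to supply too little cystine. A blot includes protein that never reaches the plasma membrane, and introduced SLC7A11 tends to be less productive than the native protein even when modestly expressed. The proposed explanation is that it must win its partner, SLC3A2, from other amino acid transporters.

Let transport decide instead. Include promoters that clearly overshoot the reference band. Incubate unstressed derivatives, parental cells and the natural line with [14C]cystine for a period over which uptake is linear, verifying specificity with erastin or a knockout. For each, calculate (sample counts − background) / cell number, and divide by the parental result. Adopt the promoter that gives the natural line's value, expecting its band to be heavier.

Support for this pattern is limited to a few lines with C-terminally tagged protein, and it supplies no correction factor for dog cells. Plotting uptake per unit of total protein against normalised band intensity will show whether the derivatives fall short.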